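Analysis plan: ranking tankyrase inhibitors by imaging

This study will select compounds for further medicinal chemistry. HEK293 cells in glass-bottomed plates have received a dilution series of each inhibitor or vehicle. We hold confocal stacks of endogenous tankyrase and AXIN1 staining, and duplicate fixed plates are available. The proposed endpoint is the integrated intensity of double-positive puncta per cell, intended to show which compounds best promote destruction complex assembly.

The endpoint will be split by overlap with adenoviral E1B-55k. This resident HEK293 protein draws endogenous tankyrase, AXIN1, APC and DVL2 into a perinuclear aggregate, usually single and 1–4 µm wide. Tankyrase inhibition brightens both of our markers there, so pooled intensity could rank compounds by aggregate loading.

Duplicate plates will be stained for both markers and E1B-55k. Because visibility differs among laboratories, we will first count the bodies in our vehicle and treated wells. Neither position nor size will determine classification.

We will threshold E1B-55k against cells lacking it, segment in 3D, and fill holes to capture the core within its shell. The margin will reflect resolution and registration error. Overlapping objects will be scored as E1B-associated and removed before dimmer foci are thresholded. Aggregates, remaining foci and diffuse signal will be reported for at least 100 cells per condition.

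Leading compounds will be retested with two independent E1B-55k siRNAs and a control, with depletion verified by immunoblot at about 72 hours. Advancement will also require confirmation in an unrelated E1B-55k-free line, since masking cannot release trapped protein.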